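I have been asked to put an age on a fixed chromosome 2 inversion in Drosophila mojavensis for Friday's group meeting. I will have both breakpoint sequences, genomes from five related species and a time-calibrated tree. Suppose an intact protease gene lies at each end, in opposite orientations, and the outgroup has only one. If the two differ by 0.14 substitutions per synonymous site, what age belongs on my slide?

I should date the inversion from the species that share it. I'll mark the carriers on the tree and take the span from their common ancestor back to their split from the closest noncarrier, probably a few million years wide.

The tempting shortcut is T = K/(2r), which with r = 0.0111 per site per million years gives 6.3 million years. But that dates the protease duplication. In Drosophila, an inversion can break between copies that already exist, making it look too old. Only one gene pair's synonymous divergence backs that age gap, but my single outgroup gene cannot exclude it, because the duplication could have followed the outgroup's split.

Before quoting 6.3, I'll build a gene family tree to confirm that both copies are co-orthologs of the outgroup gene. I'll also look at the closest noncarrier. Both copies side by side would mean duplication came first, while one copy would settle nothing.

The span goes on the slide as the inversion's age. I'll add 6.3 as a working estimate if it fits, and label it "duplication age" if it is clearly older.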